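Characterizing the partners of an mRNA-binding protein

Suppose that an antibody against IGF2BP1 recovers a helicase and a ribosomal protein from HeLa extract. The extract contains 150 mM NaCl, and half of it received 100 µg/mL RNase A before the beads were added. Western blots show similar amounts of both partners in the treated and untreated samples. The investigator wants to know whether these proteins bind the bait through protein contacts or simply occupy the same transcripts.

Unchanged bands can arise because proteins hold the complex together, or because the connecting RNA was never cut. Tightly packed messenger ribonucleoproteins appear to shield their RNA at ordinary salt concentrations, even from abundant enzyme. A single digestion cannot separate these explanations.

To distinguish them, loosen the particles while the enzyme is working. Prepare two aliquots each at 150, 450 and 600 mM NaCl, and add 100 µg/mL RNase A to one of each pair. Incubate, precipitate and wash all six alike. For every pair, calculate:

Retention = (partner/bait with RNase) ÷ (partner/bait without RNase).

Across about four independent experiments, give most weight to the highest concentration at which the untreated sample keeps the partner. Retention that drops only in high salt reveals a shielded RNA bridge. Retention throughout favors a protein-mediated link, especially if the other partner leaves in the same tube. Loss caused by salt alone says nothing about RNA.

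Evidence for this shielding is narrow, and no universal salt threshold is known, so the series must be run for the bait in question.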